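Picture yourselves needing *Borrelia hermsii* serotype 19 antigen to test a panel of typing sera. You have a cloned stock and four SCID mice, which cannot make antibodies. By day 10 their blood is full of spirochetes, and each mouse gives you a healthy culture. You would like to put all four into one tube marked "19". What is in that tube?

Most people would pool on trust, but that mistakes the absence of selection for the absence of switching. These bacteria change their expressed vmp gene unprompted. By day 10, expect most cultures to show variants alongside the founder, even on routine typing. So collect sooner. Try day 3, remembering that this suggestion comes from mice with intact immunity and that the evidence is slim. Check it by typing serial samples from your own animals. Then compare each culture's expression-locus digest and trace with the inoculum, and hold back any with extra bands or double peaks.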